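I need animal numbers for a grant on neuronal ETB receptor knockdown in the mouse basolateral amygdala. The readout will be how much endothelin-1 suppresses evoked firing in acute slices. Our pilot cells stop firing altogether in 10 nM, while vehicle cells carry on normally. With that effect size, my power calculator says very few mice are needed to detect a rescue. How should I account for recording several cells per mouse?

Nest cells within mice, but replace the effect size first. Nanomolar endothelin-1 contracts a slice's blood vessels and disrupts recordings, so total silence does not establish a neuronal response that knockdown could rescue. Vehicle cannot reveal this, because it constricts nothing.

Repeat the pilot on fresh slices at 50, 100 and 200 pM while imaging a large vessel, since the threshold is only roughly known. Take the highest dose giving no narrowing and 30 stable minutes, probably 200 pM. Base your calculation on that partial suppression, and expect to need more mice.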